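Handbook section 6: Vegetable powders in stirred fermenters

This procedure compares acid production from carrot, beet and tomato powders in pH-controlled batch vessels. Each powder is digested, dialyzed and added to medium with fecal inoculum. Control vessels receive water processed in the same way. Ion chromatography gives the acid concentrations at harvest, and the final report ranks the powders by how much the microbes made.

1. Draw a sample from every vessel, including controls, as soon as the inoculum has mixed in. This step matters most because acids in a digest can persist through dialysis. Subtracting the water control at harvest would credit them to the microbes.
2. Centrifuge at once and freeze the supernatant, since cells keep metabolizing in the tube.
3. Compare starting values acid by acid for each powder. Carryover is sparsely documented and has no general correction factor.
4. Take several samples during the run, because formate and succinate may rise and then be consumed.
5. Calculate ΔC = C(t) − C(0) for each vessel, and rank powders by ΔC(powder) − ΔC(control). This removes any head start, although it still measures only production minus consumption.
6. Assay uninoculated digest as a cross-check. Its concentration times its volume fraction, plus the contributions from medium and inoculum, should match the starting value.
7. Report starting concentrations and replicate uncertainty. Close agreement alone proves little, because vessels fed the same digest inherit the same acids.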